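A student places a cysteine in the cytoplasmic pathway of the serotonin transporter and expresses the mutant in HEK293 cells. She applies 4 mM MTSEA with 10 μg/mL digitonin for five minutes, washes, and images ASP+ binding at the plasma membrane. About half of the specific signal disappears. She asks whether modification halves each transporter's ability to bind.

The cysteine faces inward, yet only one low digitonin dose was tried.

1. Why does that matter? Even millimolar MTSEA may barely reach the cytoplasmic face, so half of the transporters could simply be unmodified.

2. What should she do? She should repeat MTSEA curves at increasing digitonin doses, each normalized to detergent alone. She should adopt the lowest dose giving maximal inhibition, provided that specific membrane binding survives without MTSEA.

3. When would her interpretation become credible? Inhibition would have to level off near half as both detergent and reagent increase.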